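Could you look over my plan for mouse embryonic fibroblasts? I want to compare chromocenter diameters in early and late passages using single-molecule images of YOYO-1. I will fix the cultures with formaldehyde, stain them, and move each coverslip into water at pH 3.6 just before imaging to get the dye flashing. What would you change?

Change how the acid arrives. Abruptly acidified water shrinks fixed human nuclei by about 40% in volume, while gradual acidification distorts them much less. Seal your coverslips in fresh PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose, and wait three to five hours. Expect richer localizations too, perhaps through oxygen removal.

That preservation is established for HeLa at confocal resolution, so check your fibroblasts by comparing 3D stacks of the same nuclei in plain PBS and after acidification. Do this at both passages, then compare diameters.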